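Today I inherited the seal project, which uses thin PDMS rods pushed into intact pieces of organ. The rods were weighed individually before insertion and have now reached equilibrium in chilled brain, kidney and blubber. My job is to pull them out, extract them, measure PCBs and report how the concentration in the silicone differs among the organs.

Silicone absorbs PCB-bearing lipid in amounts that depend on the organ but do not follow its fat content. Brain may give half the uptake of the leaner kidney, so a shared factor won't do. That ratio is tentative, especially for rods, but I should expect twofold differences or more.

Before extracting, I'll wipe, rinse, dry and reweigh each rod on a microbalance, alongside blanks. Then I'll divide its apparent concentration by 1 + Kf, using its own fractional gain, f, and the lipid/PDMS partition coefficient, K (about 23 if unavailable).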